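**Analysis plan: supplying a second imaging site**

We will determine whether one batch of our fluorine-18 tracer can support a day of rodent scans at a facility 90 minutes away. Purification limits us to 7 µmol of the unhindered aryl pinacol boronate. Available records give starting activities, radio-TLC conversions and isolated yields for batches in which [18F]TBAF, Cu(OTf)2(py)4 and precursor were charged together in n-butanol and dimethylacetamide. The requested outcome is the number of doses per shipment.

**Yield input.** We will establish the attainable yield before forecasting doses. Charging all reagents together may sacrifice around half the conversion at our loading, so using the existing records could wrongly rule out shipment.

**Qualification runs.** Dried fluoride in 200 µL n-butanol will be stirred for five minutes at room temperature with 7 µmol copper complex in 100 µL dimethylacetamide. Afterward, 7 µmol boronate in 300 µL dimethylacetamide will be added. The mixture will be heated at 110 °C for 10 minutes, cooled, and quenched with 1 mL water. Because the benefit is not established across substrates, replicates will alternate with our current procedure.

**Acceptance.** HPLC co-injection must confirm identity, and the product must separate from an authentic protodeboronated standard.

**Forecast.** Activity available at injection will be calculated as starting activity × decay-corrected isolated yield × 2^(−T/109.7). T counts all elapsed minutes, including pre-stirring and transport. The added five minutes costs only about 3% in decay. We will use the better procedure's isolated yield, since radio-TLC omits purification losses, and allocate doses in appointment order until the batch is exhausted.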